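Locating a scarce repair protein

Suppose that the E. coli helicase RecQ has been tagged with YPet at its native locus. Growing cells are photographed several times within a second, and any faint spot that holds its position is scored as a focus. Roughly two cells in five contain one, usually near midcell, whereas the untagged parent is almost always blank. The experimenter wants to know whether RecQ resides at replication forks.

Untagged cells control only for autofluorescence and noise. Unfused fluorophore can give stationary, fork-like foci in about 30% of cells, even when untagged cells score below 1%. Therefore, delete the RecQ coding sequence from the fusion, keep its expression signals, and score this strain identically. Infer fork association only if the fusion reproducibly exceeds both this control and non-replicating fusion cells. Establish your detection limit with tagged replisome subunits of known stoichiometry, since no excess means only that binding went undetected. Experience differs between laboratories, so measure the background on your own microscope.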